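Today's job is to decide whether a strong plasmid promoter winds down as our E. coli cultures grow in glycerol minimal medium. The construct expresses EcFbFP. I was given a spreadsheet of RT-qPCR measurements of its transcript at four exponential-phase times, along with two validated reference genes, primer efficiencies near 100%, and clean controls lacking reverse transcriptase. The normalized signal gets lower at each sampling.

I'll calculate relative transcript abundance as usual, using 2^(−ΔΔCt) with the mean reference Ct and the first time point as calibrator. EcFbFP in this medium would worry me if the readout were fluorescence/OD, which can sink despite steady transcription because of protein degradation and perhaps scarce flavin. These numbers measure RNA, however, so neither process enters into them. There is no reason to rebuild with iLOV or add a YFP comparison. I'll plot the fold changes and report falling transcript levels, consistent with the promoter winding down.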